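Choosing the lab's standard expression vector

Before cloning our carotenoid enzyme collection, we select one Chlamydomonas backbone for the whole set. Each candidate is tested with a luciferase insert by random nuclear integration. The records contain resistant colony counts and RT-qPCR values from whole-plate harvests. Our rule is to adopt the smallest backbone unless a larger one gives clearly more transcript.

Whole-plate harvests leave the expressing fraction unknown, and it varies from under 5% to about 80%.

1. Measure luciferase in 160 clones per backbone, because abundant non-expressers can create false RT-qPCR ties even when pool activities differ.
2. If few express, extract RNA from each backbone's five best retested clones to escape background.
3. Choose using both top-expresser mRNA and the separately reported fraction expressing, since strength and frequency both matter.
4. Check RNA against activity and against parental and no-reverse-transcriptase controls, because this precaution rests on limited evidence and outcomes differ between labs.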